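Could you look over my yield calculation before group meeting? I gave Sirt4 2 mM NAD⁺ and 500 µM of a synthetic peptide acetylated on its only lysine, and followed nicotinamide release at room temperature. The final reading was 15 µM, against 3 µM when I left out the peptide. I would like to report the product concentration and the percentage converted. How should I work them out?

The usual calculation counts one deacylated lysine per nicotinamide, and its weakness is that nicotinamide comes off before the reaction is finished. That matters when Sirt4 acts on a hydroxymethylglutaryl peptide, which stimulates NAD⁺ hydrolysis without losing its modification. Product can then be overstated about 2.5-fold, even after blank subtraction.

Your peptide is acetylated, however. With acetyl peptide, Sirt4 releases nicotinamide and forms product at about 1:1, so the ordinary calculation is the right one.

First, subtract the blank: 15 − 3 = 12 µM nicotinamide, which corresponds to about 12 µM deacetylated peptide. Next, divide by the starting concentration: 12/500 gives 2.4% conversion, leaving about 488 µM acetylated peptide. Such modest turnover is unsurprising, because Sirt4 is a weak deacetylase.

As with any small signal, make sure that the readings lie within your standard curve, and show the spread if you have replicates. You can then present 12 µM and 2.4% as estimates from nicotinamide release, with no further factor applied.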